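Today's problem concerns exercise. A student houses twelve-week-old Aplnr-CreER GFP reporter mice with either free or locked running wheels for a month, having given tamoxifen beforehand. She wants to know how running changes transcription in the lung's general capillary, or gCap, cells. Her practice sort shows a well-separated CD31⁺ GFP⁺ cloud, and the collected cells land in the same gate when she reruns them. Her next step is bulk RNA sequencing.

What has that rerun told her? Only that the machine obeyed her gate. The driver itself labels some arterial and venous cells, on the order of 4% of the label in tissue. The finest vessels may escape that count, and it doesn't measure sort purity. If her runners yield a different share of those cells, she will see apparent gene regulation. And don't offer me Gpihbp1 or Npr3 as proof of identity, because labeled venules make both.

So she starts with live single cells, removes CD45, EpCAM and Ter119 positives, and takes CD31⁺ GFP⁺ events as a gCap-enriched parent. Within it, she tries keeping CD157-negative, Kit-high cells, drawing the lines from fluorescence-minus-one controls.

Now comes the part that matters most, because those gates are only candidates. She compares kept, discarded and parent cells for genes that played no part in sorting. Venous Slc6a2 and Amigo2 and arterial Gja5 should be depleted from the kept cells. She narrows the gate until they stop falling or yield runs short. If they never fall, she keeps the word "enriched" or sequences single cells.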